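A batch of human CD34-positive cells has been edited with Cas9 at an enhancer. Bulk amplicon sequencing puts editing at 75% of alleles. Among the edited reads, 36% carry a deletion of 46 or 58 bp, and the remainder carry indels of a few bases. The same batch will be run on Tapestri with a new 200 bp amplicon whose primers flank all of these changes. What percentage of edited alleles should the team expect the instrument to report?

The answer follows from tracing an allele from the cell to its call.

1. Divide the alleles into three classes. Let E be the bulk edited fraction and L the share of edits that delete more than about 40 bp. Unedited alleles make up 1 − E = 0.25, small indels E × (1 − L) = 0.48, and long deletions E × L = 0.27.

2. Work out the products. The first two classes give about 200 bp, while the long deletions give 154 and 142 bp. Panel amplicons normally span about 190–295 bp, and products below roughly 170 bp are suspect.

3. Consider recovery. Predicting 75% assumes that every allele with two primer sites is counted. Yet its product must also pass through library preparation and software, and shortened products may be recovered poorly, whatever advantage they have in ordinary PCR.

4. Apply the filters. A call typically requires ten reads and a 20% allele fraction within the cell. A poorly recovered allele can miss these thresholds in cell after cell, so for planning, treat the whole long-deletion class as unseen.

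5. Count what remains. If unseen alleles are scored as unedited, the denominator stays at 1 and the reported rate is E × (1 − L) = 48%. If they are excluded, it is E × (1 − L) / (1 − E × L) = 0.48 / 0.73, or about 66%.

6. Size the experiment on the lower value, 48%, which is simply the bulk small-indel frequency. The cells themselves are no less edited.

7. Test the assumption in step 4. The evidence is sparse, the mechanism is unproven, and bulk PCR has biases too, so this is no calibrated correction. Run a pilot of both assays on this batch and compare allele rates and indel-length histograms. A shortfall confined to the 46 and 58 bp deletions suggests assay bias. If they are recovered, plan on 75%.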